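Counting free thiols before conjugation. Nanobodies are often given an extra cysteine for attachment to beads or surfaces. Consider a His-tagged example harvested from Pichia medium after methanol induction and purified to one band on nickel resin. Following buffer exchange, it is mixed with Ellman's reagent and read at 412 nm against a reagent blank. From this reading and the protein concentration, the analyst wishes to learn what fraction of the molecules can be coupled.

Scan the protein before adding any reagent. Material from this host may hold a yellow pigment whose broad absorption near 400 nm would be counted as thiol. Electrophoresis does not reveal it, and a reagent blank does not subtract it. A protein-only blank corrects the background but leaves the contaminant in the product.

To remove it, use lauryldimethylamine N-oxide (LDAO) during capture, since concentrated salt, imidazole and Triton X-100 all fail to detach it. Load PBS-dialyzed medium onto Ni-NTA. Working in 20 mM Tris, 150 mM NaCl, pH 8.0, apply 20 bed volumes containing 20 mM imidazole, 20 containing 1% LDAO, and 30 of buffer only. Elute with 300 mM imidazole.

The treatment has been little explored beyond certain nanobodies, so compare small treated and untreated batches for activity and inspect the wash by gel. At equal concentrations against elution buffer, successful treatment leaves no measurable absorbance from 350 to 500 nm. Then exchange the buffer, check residual detergent if the coupling is sensitive, and repeat the assay, dividing blank-corrected thiol concentration by protein concentration.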